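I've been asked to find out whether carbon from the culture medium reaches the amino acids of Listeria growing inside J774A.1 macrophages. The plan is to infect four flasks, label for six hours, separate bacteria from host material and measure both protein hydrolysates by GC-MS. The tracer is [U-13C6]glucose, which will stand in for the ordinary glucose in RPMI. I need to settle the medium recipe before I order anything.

Do I need to cut the sugar? That matters when these infected cells are fed 13C-glycerol: even 2.5 mM glucose leaves host and bacterial amino acids unlabelled, although the bacteria can use glycerol. For that job I would label in glucose-free medium.

But my label is on the glucose itself, and glucose carbon reaches the amino acids of both partners. Cutting it would only remove tracer and risk harming the macrophages. I'll make up the RPMI with labelled glucose at the normal concentration and run the four flasks as planned.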